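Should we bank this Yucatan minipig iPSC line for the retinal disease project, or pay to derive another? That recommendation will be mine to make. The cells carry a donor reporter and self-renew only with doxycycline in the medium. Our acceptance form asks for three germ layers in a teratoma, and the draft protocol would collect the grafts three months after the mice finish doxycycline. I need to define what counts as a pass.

Before defining a pass, I have to be able to trust a failure. An empty graft site at three months wouldn't tell me what had once grown there. Pig tumors from doxycycline-dependent cells can contract within days of stopping treatment, even seven weeks in, yet still show donor markers of all three layers a week after withdrawal. One line's anecdotal behavior can't predict ours, but it's enough to make me change the draft.

I'll graft 1.5 million cells per animal, with enough mice to cover about half producing nothing, and give 2 mg/mL doxycycline in their water for around seven weeks. Some tumor-bearing mice will then continue treatment while the others stop. Every tumor gets measured daily. Those losing size come out within a week, and those holding up can stay longer.

A pass will mean SOX17, smooth muscle actin and βIII-tubulin in reporter-positive tissue from either group, with histology supporting ectoderm. If the line meets that standard, I'll recommend banking it, with its doxycycline dependence and any regression stated on the record.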